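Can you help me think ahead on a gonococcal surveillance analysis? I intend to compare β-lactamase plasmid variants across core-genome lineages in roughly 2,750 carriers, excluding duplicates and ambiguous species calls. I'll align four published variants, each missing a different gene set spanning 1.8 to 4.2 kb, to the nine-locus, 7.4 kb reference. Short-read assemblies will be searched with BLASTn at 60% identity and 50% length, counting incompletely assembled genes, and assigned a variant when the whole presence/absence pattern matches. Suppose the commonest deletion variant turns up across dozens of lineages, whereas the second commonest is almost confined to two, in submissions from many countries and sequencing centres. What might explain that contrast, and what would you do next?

The likeliest explanation is that the commonest variant moves readily between lineages, while the second is mainly inherited within two successful, internationally distributed clones. I would first check whether its deletion removes mobilisation genes.

The gonococcal β-lactamase plasmid relies on the separate conjugative plasmid for transfer. The African-type variant retains its mobilisation region, whereas the Toronto/Rio deletion removes mob genes, which would fit your pattern. Scarcity of the helper plasmid, or a fitness cost that depends on the host lineage, could also restrict spread.

Could short reads have produced the contrast through mistyping? Repeats do fragment this plasmid's assembly, but you are distinguishing kilobase-scale deletions that remove different gene sets, and those genes remain detectable on separate contigs. You also count partial genes and require the whole pattern to match, so a stray dropout would usually leave an isolate unassigned. An error would have to reproduce one exact pattern in the same two lineages across many sequencing centres. That is implausible, and I would trust the assignments.

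Next, map both variants onto a recombination-corrected core-genome phylogeny and estimate independent acquisitions. Clonal inheritance predicts a few dense clades for the restricted variant, while horizontal spread predicts many scattered gains for the common one. Then compare conjugative plasmid carriage and TEM alleles by variant and lineage, and use collection dates and locations to trace when and where the two clones expanded.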